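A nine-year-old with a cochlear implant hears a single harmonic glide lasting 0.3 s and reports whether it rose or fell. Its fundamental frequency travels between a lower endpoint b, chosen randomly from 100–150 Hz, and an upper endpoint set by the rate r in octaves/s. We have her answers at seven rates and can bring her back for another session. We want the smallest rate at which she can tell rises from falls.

The glide spans b to b × 2^(0.3r), so its mean height in octaves is h = log₂b + 0.15r. Listeners mix height with direction, which we can sketch as P("up") = Φ(±kr + wh + c), with Φ the normal distribution function, k and w weights, and c constant. Randomizing b leaves w intact, and h grows with r, so steep falls can elicit "up". No constant absorbs this.

Height does cancel between sweeps sharing both endpoints. Therefore play a reference, then its copy and reversal in random order, and ask which differed. Estimate her threshold from those choices.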